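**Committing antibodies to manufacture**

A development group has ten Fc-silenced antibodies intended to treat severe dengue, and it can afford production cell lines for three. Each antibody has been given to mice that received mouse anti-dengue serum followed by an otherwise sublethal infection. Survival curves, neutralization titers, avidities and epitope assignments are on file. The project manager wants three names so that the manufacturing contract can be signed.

The contract should wait for a test against human serum. Treatment appears to work partly by outcompeting enhancing antibodies, and mice make a different repertoire from people. A candidate that failed against mouse serum may therefore deserve manufacture.

Obtain convalescent sera from at least two donors whose primary infection involved a serotype other than the challenge serotype. Find each serum's peak enhancing dilution on K562 cells. Incubate virus with that serum, then with candidate, add cells, and measure infection at 48 hours. Divide the percentage infected by the percentage with serum alone. A ratio below about 0.5 at 1,000 ng/mL provisionally predicts protection against that serum. Across epitopes it guides better than neutralization or avidity, but it cannot justify rejection alone.

Pilot each serum's dose in mice. Retest all ten antibodies, giving serum one day before challenge and treatment one day after, with nonbinding, known protective and nonimmune-serum controls. Choose three from those that protect, letting mouse-serum survival break ties. The evidence is thin, and human serum may simply be an easier test, so check that donors agree.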